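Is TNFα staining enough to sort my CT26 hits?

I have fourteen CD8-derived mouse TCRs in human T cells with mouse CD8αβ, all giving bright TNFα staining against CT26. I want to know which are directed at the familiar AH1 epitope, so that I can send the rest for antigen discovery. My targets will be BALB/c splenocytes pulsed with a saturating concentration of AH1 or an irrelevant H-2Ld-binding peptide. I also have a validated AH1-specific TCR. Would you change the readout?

No, keep TNFα. The detail that settles it is your saturating peptide pulse.

People add CD107a when asking whether a TCR recognizes ordinary, unpulsed normal cells. Those cells probably show little of the relevant self-peptide, and T cells may degranulate against them while making barely detectable TNFα. Your targets will be covered in the epitope of interest. A receptor that makes TNFα in response to the AH1 naturally displayed by CT26 should readily do so with a heavy load of synthetic AH1.

I would run it this way:

1. Stain the splenocytes with a cell tracker, divide them, and incubate one portion with each peptide for roughly an hour. Wash both well.
2. Set up replicate wells of every candidate with AH1-loaded cells, control-loaded cells, CT26 and medium. Treat your validated TCR and an irrelevant TCR identically. The validated receptor checks peptide loading, while CT26 checks that each candidate is functional that day.
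3. Let the coculture run for one hour, add brefeldin A, and continue for four more.
4. Use your existing panel for viability, human CD8, mouse CD8, mouse TCRβ and intracellular human TNFα. Exclude dead and tracker-positive cells, then select human cells expressing the introduced genes.
5. Compare each AH1 response with its highest negative control, using the positivity cutoff you have already established for TNFα.
6. Classify a receptor as AH1-reactive if it reproducibly responds to AH1 above the control peptide. If it responds to CT26 but not AH1, and the validated TCR worked, send it for antigen discovery. If it fails on CT26 too, repeat it with a new batch of T cells.

That gives you the two groups you need without changing your antibody panel.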